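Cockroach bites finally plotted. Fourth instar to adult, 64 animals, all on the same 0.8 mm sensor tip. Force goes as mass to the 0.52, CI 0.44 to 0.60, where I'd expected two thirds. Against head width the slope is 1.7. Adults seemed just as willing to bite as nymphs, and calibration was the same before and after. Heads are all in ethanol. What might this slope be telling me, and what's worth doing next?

My best bet is that the biting apparatus doesn't keep pace with the body. Your interval excludes two thirds, and drift and motivation look unlikely. I'd consider three contributions:

- Heads may become relatively smaller as adults add wings, fat and gonads. Your slopes imply that head width goes as roughly mass to the 0.31, predicting a force slope near 0.61, so this explains only part. Refit without adults, check for sex differences, and see whether the interval around 1.7 excludes 2.
- Larger heads may have relatively less muscle or poorer leverage. Dissect about 20 across the range for mandible lever arms and closer muscle cross-sectional area, noting tooth wear. Isometry predicts constant leverage and area rising as head width squared. Ethanol shrinks muscle, so use apodeme area as a cross-check.
- The fixed tip opens small jaws wider. That would flatten the slope if adults bite below their best gape, but steepen it if nymphs are overstretched. The best angle may itself shift with size, so correcting with one shared force-angle curve could move the slope the wrong way. To check, film a few live animals from each extreme at four or five tip thicknesses. If gape matters, get a curve for each size class, divide each force by the fraction of peak expected at its angle, and refit.

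Do the refits today, then the dissections. If area times leverage scales near 0.52 with mass, anatomy explains your result. If it scales more steeply and gape makes little difference, lower muscle stress or activation in larger animals becomes the leading explanation.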